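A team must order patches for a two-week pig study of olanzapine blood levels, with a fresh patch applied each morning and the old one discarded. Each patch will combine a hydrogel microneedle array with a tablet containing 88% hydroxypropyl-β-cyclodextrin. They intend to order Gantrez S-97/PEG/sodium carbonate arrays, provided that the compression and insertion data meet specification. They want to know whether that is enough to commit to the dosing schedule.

**1. What could undermine daily dosing?**

Each patch could leave polymer behind. In excised pig skin, these needles shed tips after 24 hours under tablets with roughly 80% or more of this cyclodextrin. Do not assume living pigs are spared.

**2. Would the specification catch it?**

No. The needles pass dry tests, and even survive wear beneath glucose tablets.

**3. What should the team order?**

Order citric-acid-crosslinked PVA/PVP arrays, which remain intact under these tablets. Before accepting any alternative, require whole needles after a full day in hydrated skin beneath the actual tablet.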